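# Avoiding albumin carryover in adipocyte western blots

In mature adipocytes isolated with bovine serum albumin (BSA), albumin can persist through three extra PBS washes, so loading by BCA assay delivers less cellular protein than intended. Protein assays and total protein stains count the albumin as sample, which lowers signals normalized to total protein. Washing reduces this bias, but a normal-looking lane can still carry it.

Carryover can also produce a false band near 60 kDa, close to GLUT4 at about 54 kDa. This occurs with ProteinTech 66846-1-Ig and an anti-mouse HRP secondary. Nonspecific binding of either antibody to albumin is the likely cause, although residual anti-BSA signal is possible on a reprobed membrane.

## Procedure

For cells going straight to lysis, omit BSA throughout. This removes both the albumin bias and the false band. Yield appears unaffected, though the evidence is thin.

1. Prepare BSA-free Krebs-Ringer-phosphate buffer, pH 7.4, with 0.05% collagenase I, 5 mM glucose and 50 µg/mL gentamicin.
2. Digest the tissue at 37°C for 45–60 minutes, then filter at 250 µm.
3. Wash three times in BSA-free DPBS with the same glucose and gentamicin. On first use, check yield and cell integrity.
4. Freeze the cells, mix 2:1 with 1% SDS containing protease/phosphatase inhibitors, heat at 95°C for 5 minutes, and rock for 15 minutes at room temperature. Centrifuge at 14,000 rcf for 10 minutes and keep the aqueous phase.
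5. Load 10 µg and normalize to stain-free total protein imaged just after transfer.

## If BSA is unavoidable

Add three extra PBS washes before freezing, then check what remains.

Run your lysate beside 0.03–3 µg of purified BSA. Image total protein, probe for your target, and probe a duplicate strip for BSA. Keep your protocol if albumin is at most a few percent of the load and pure BSA gives no target signal.

If albumin is substantial, try further washing or normalizing to actin, although neither is an established remedy. If BSA gives a band near your target, try another primary or secondary antibody.

## Where this applies

Any added protein that reaches a lysate counts as sample, which matters most in protein-poor material. Persistence through washing is known for collagenase-isolated human adipocytes. Other wash regimens may leave less albumin, and other antibodies may give no false band. In similar preparations, assume carryover and omit BSA if the cells tolerate it.

BSA is fine for cell sizing or genotyping. Underloading also cancels in a same-lane phospho-to-total ratio for one protein, measured within the linear range and far from albumin's position.

Keep BSA for live-cell work until omission is validated, and leave it out when isolating adipocytes only for lysis.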